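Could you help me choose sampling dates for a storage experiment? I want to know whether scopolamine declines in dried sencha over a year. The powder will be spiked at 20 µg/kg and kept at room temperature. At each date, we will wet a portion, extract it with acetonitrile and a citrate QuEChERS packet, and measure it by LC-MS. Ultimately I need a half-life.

Settle the extraction before the dates, because a decay curve needs measurable late points. Wetting the tea can shrink your peaks considerably. Scopolamine is charged in citrate buffer and probably remains in the water layer.

Begin by shaking dry powder in acetonitrile alone for half an hour before salting. Support for this is thin, so also run a wetted version with the same spike and acetonitrile volume, and adopt it only if the uncorrected areas justify it. Then keep one preparation throughout, sampling perhaps at 0, 1, 3, 6 and 12 months.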